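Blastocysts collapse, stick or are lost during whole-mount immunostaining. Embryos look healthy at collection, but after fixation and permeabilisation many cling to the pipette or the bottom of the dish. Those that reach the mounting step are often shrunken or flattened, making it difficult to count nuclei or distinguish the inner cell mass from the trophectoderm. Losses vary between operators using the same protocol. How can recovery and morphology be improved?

Sticking usually comes from protein-free buffers, and collapse from osmotic shocks or compression. Find the damaging step by counting and inspecting ten embryos after every transfer.

- Add 0.1% PVP to the fixative, and use 0.1% Tween-20 with 1% BSA in washes. Pre-rinse dishes and pipettes with BSA.
- Keep the zona on, fix in fresh 4% paraformaldehyde for 15 to 20 minutes at room temperature, and permeabilise in 0.25% Triton X-100 for 15 minutes.
- Use polished pipettes wider than the embryos, avoiding bubbles and drying.
- Image in PBS drops under oil on glass-bottomed dishes. If you need mountant, introduce it gradually and use a 120 µm spacer.

Have everyone copy the pipette size and transfer technique of the operator with the best recovery.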